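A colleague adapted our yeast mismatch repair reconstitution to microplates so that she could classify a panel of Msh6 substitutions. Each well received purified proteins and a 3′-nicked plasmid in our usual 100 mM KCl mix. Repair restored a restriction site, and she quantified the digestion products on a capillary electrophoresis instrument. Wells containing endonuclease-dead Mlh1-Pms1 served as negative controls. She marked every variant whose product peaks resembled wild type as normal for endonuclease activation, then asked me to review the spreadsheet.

Screening a panel in one buffer that suits wild type is customary, but it can pass defective proteins. A variant can repair fully at 100 mM KCl yet activate Mlh1-Pms1 poorly at 140 mM. Capillary detection cannot recover a difference that never arose in the well. The dead-enzyme control cannot help either, because the masked repair still needs the endonuclease. I recommended repeating the plate as follows.

1. Work out each well's total salt at every stage. Multiply each addition's volume by its salt concentration, sum the products, and divide by the reaction volume. Protein stocks can add tens of millimolar, so include them and equalize the wells.

2. Begin with 5 nM DNA and about 0.2 nM Exo1. Adjust Exo1 until wells lacking Mlh1-Pms1 show little repair, since an excess can excise the long way around the plasmid.

3. Preincubate DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese, then add the other proteins. Divalent metal is essential here, although the benefit of manganese may vary between preparations.

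4. Most importantly, place every variant beside wild type at both 100 and 140 mM total KCl. If wild type weakens, use the highest intermediate concentration that preserves its activity.

5. Assay nicking at those same totals without Exo1, RPA or polymerase, probing the nicked strand after denaturing electrophoresis. Thirty-minute nicking can reveal partial defects that two-hour repair understates.

6. From at least three experiments, report (variant − background)/(wild type − background) at each concentration. A decline with rising salt marks a salt-sensitive defect.

If the assays disagree, raise salt in the passing assay, lower it in the failing one, and check that both reverse. Masking is documented for just one mutant, so 140 mM is only a starting point. Variants that pass still need testing in yeast, because these assays may not require every cellular function.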